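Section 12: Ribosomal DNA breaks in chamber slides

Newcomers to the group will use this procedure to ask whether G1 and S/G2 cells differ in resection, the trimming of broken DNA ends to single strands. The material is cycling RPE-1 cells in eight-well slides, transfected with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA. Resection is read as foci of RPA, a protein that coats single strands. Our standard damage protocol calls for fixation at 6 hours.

1. Transfect two slides from one mix, and fix one at 2 hours and the other at 6. This step matters most. In RPE-1 cells given I-PpoI mRNA, resection stays largely within S/G2 for the first 2 hours and begins to show in G1 by about 4. The standard slide alone can therefore blur or hide the difference.

2. Include wells receiving catalytically inactive I-PpoI on both slides. Each stage needs its own measure of the foci present without cutting.

3. Stain for the RPA subunit RPA2, γH2AX and Cyclin A. These identify resection, damage and S/G2 cells, respectively.

4. Score γH2AX and RPA2 in and around nucleoli, because ribosomal DNA sits there. Compare RPA2 foci per damaged cell between Cyclin A-positive and negative cells, each against its background.

5. Check that the comparison is usable. If either group lacks damage, or neither has RPA2 foci, improve delivery or fix slightly later. An uncut cell tells you nothing about its ability to resect.

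6. If both groups are equally positive at 2 hours, repeat at 1 hour before concluding that stage is irrelevant. An earlier difference could already have passed.

7. Verify that the foci come from resection. After I-PpoI cutting, depleting the resection factor CtIP strongly reduces RPA foci, and the MRE11 nuclease inhibitor Mirin strongly reduces foci of RPA2 phosphorylated at Ser4/Ser8. Include 6-hour wells in these treatments, since it is unsettled whether late G1 foci respond the same way.

8. Choose the slide to report by comparing the gap between groups at the two times. If the gap holds, the 6-hour slide is adequate. If it narrows, base your conclusion on the 2-hour slide and describe the late G1 signal as a separate result.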